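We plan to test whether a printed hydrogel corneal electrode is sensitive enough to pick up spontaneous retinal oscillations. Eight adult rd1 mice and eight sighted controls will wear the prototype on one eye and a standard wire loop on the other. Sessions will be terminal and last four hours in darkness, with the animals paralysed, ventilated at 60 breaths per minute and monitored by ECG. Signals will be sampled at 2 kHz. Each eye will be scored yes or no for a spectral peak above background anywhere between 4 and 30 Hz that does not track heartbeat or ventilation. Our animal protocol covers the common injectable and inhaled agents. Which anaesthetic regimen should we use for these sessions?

Four hours of paralysis and ventilation point towards isoflurane, which is easy to hold steady when movement can no longer reveal light anaesthesia. But suppose the sessions ran smoothly and neither electrode showed a peak in the rd1 mice. My first suspicion would be that the anaesthetic had quietened the oscillator, leaving us unable to say anything about the prototype.

That seems a real risk. The rhythm is thought to arise among electrically coupled AII amacrine and ON cone bipolar cells, and it depends on sodium channels and membrane potential. Volatile agents can weaken coupling, reduce sodium currents and strengthen inhibition. A shift in frequency would be harmless with such a broad scoring window, but a loss of amplitude could erase an already small corneal signal. The wire loop would expose that failure without rescuing the experiment.

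Ketamine acts mainly on NMDA receptors, which the core oscillator should not need, so I expect it to spare more of the signal. Xylazine slows the heart, leaving the beat and its harmonics in the scoring band, but they would be there under isoflurane too, and the ECG identifies them. Ventilation harmonics fall at known multiples of 1 Hz. Anaesthetic-related brain rhythms could reach the cornea, but should also appear in sighted controls. The real drawback of injectables is fluctuating depth, which continuous infusion largely addresses.

I would use ketamine and xylazine in both groups, inducing at about 100 and 10 mg/kg intraperitoneally and maintaining by infusion at a rate agreed with your veterinarian, with the usual warming and corneal hydration. As a welfare precaution, I would establish stable surgical depth on that infusion before giving the paralytic, then deepen anaesthesia whenever heart rate rises spontaneously or after a pinch. I would also confirm a peak on the wire loop in the first rd1 mouse before committing the rest. I am moderately confident that this is the better regimen, since suppression by isoflurane is something I expect from mechanism and have not established.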